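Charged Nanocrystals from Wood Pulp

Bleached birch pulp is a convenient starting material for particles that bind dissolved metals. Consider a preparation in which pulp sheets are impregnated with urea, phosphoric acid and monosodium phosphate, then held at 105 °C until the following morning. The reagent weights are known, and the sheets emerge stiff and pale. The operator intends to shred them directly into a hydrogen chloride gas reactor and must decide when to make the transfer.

The transfer should wait until the urea and its labile products have finished decomposing, which usually takes two to three days. Dryness comes much earlier, and a single night probably leaves over half the urea. Although clean pulp withstands HCl gas at room temperature, unwashed, undercured pulp turns black almost on contact, and washing cannot recover it.

Weigh the sheets periodically during ventilated heating and plot R = current sample mass / initial dry solids, excluding water of hydration from the denominator. After evaporation, R declines linearly and then tails off. Stop when the tail is nearly flat, slightly above 1 − (urea mass / initial dry solids). Appearance is unreliable, since finished sheets may be faintly brown while unfinished ones remain white. Heating indefinitely is also harmful, because escaping ammonia leaves the material acidic and darker.

These times derive from one cotton formulation, and neither the blackening mechanism nor the safe residue level is established. For birch, therefore, follow its own curve, let the shredded material absorb room moisture, and expose a small sample first. Blackening means the remainder needs further curing.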